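Can a passenger change the journey? Kinesin, a motor protein, walks along cellular filaments. Attach a long trailing DNA and its runs can look longer, although drag is negligible. Probably the laden motor drifts away slowly after letting go, and rebinds unseen. Whenever we attach something, we measure the behaviour of the combination.

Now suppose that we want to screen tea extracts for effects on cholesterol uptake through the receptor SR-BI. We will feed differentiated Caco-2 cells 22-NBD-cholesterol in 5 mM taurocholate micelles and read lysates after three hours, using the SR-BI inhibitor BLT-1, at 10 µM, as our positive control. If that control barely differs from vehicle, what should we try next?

Again, a modified molecule is speaking for the original, and an attachment can open possibilities that the original lacks. Cholesterol is our motor, and the NBD dye its passenger. The physics differs, though: this dye probably lets the sterol enter passively. In these conditions, expect BLT-1 to leave about 100% of the signal, so our screen could discard extracts that really block SR-BI.

NBD can hide this receptor, and more wells won't reveal it. Change the tracer to 21-methylpyrenyl-cholesterol, whose uptake BLT-1 cuts by over 60%. Results are mixed between labs, so pilot both probes at 5 µM, with and without inhibitor. Before keeping NBD as a passive control, test it against ezetimibe and SR-BI knockdown, because it isn't always unresponsive. Then screen with the tracer that detects your positive control.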